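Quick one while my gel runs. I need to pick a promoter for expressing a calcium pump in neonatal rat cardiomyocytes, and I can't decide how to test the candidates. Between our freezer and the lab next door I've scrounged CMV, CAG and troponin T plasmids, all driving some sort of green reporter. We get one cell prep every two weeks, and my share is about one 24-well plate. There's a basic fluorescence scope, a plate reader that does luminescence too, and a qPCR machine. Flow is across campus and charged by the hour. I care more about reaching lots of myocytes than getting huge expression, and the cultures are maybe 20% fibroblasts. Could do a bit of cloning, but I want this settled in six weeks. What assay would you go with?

I'd transfect, fix, stain for a myocyte marker and count on your scope. You want the percentage of myocytes that are green, and the plate reader and qPCR can't distinguish a few bright cells from many dim ones, or myocytes from fibroblasts.

First check the plasmid maps. If the green proteins differ, or one sits behind an IRES, you'll be comparing reporters as well as promoters. Even closely related GFPs can give different percentages, because dim cells get counted as negative. If they all carry the identical reporter in the same position in similar backbones, go ahead. Otherwise, use the first prep to work out transfection and staining while you move the promoters into one backbone with one reporter and Kozak sequence.

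On each plate, run the three plasmids at two doses, say 0.25 and 0.5 µg, in triplicate with a fixed reagent ratio. That leaves six wells for untransfected, reagent-only and secondary-only controls. At 48 to 72 hours, fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.1% Triton, and stain for sarcomeric alpha-actinin with a red secondary, plus DAPI. An anti-GFP antibody that recognizes your reporter helps, since troponin T is usually weaker and myocytes autofluoresce.

Choose fields in the red channel to avoid bias, hold exposure constant, and set the green threshold on untransfected wells. Count about 200 myocytes per well, scoring cells rather than nuclei because some are binucleate. Also record green fibroblasts and myocytes per field, which reveals toxicity. Two preps that agree should settle it, leaving the third spare. Flow is only worth paying for if counting becomes the bottleneck.

My bet is CAG for coverage, with troponin T preferable if pump expression in fibroblasts would confound a bulk readout. Delivery will probably limit you more than the promoter, though, as lipids often reach only 5 to 20% of these cells. If the first plate is far below what you need, start arranging adenovirus, which routinely reaches over 90%.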